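**Study guide: overshooting an optimum**

Anyone milling dried root would assume that more blows per second give finer powder. In a magnetically driven cryogenic mill, though, particles can get coarser above a middle rate, possibly because the impactor no longer completes its travel.

Someone isolating the sequences that differ between two samples might likewise extend the first of two hybridizations, since this improves selection. Taken too far, it leaves too few free strands to pair in the second, and the library fails. These cases share a pattern, in which extra effort eventually reduces useful output.

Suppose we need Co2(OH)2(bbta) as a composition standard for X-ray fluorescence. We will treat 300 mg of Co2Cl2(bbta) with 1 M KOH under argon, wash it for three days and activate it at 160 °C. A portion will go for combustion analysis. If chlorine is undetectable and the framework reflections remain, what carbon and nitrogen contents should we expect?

This plan also relies on a strong setting that has never been compared with a weaker one.

| Case | Drive | Cost of excess |
|---|---|---|
| Mill | Impact rate | Coarser powder |
| Hybridization | First-step duration | No library |
| Exchange | Hydroxide concentration | Possibly a second solid |

The pattern cannot identify that solid. It is a particular fact that KOH can form significant Co(OH)2 here, probably by separating cobalt from its linker. If the freed linker washes away, carbon and nitrogen will fall below the calculated 23.25% and 27.11%, and the standard will hold more cobalt than its label says. Findings are mixed across labs, so treat this as a possibility to test.

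The recommended exchange uses weak base in large excess. Soak the desolvated chloride in 1 M aqueous ammonia, 300 mL for this batch, for 24 hours at room temperature. Repeat twice with fresh solution, then wash and activate as planned. Check for Co(OH)2 by diffraction, and accept the standard only if its combustion analysis also matches.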